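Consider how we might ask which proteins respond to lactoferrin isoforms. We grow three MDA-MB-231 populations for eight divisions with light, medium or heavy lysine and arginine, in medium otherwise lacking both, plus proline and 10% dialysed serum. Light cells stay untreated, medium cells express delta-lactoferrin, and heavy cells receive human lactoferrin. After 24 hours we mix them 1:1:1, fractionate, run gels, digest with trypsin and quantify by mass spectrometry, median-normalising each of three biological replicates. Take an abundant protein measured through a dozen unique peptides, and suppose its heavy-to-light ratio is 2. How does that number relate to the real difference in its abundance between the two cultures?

Let's start with what feeds each channel. Any unlabelled protein left in the medium or heavy cultures counts as light, pulling our ratio down. After eight divisions, though, we have at most 1/256 of the original protein, about 0.4%, and turnover lowers that further. Dialysed serum supplies very little light amino acid. If we draw true light, medium and heavy amounts of 1, 1 and 2, we measure about 1.992 over 1.012, or 1.97. We would need around 5% unlabelled protein to drag that to 1.65.

Next, we could lose heavy signal through conversion of arginine to proline, but our added proline suppresses this, and peptides without proline are unaffected.

What about unequal mixing? That shifts every ratio together, so median normalisation removes it provided most proteins are unchanged, which is reasonable after 24 hours of lactoferrin. Once we have mixed, the labelled forms share fractionation and digestion losses, and a dozen unique peptides make an isolated interference unimportant.

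So we can take the number at face value. The protein is about twice as abundant, relative to the typical cellular protein, in lactoferrin-treated cells as in untreated cells, with a rough measurement uncertainty of 10–20%.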